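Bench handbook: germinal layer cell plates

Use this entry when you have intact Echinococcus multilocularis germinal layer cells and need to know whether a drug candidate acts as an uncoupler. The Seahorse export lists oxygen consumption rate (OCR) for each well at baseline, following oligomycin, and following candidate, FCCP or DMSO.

1. Pilot rotenone plus antimycin A against vehicle, verifying stocks on mammalian cells, because evidence that these parasite cells ignore the pair comes from one laboratory.
2. If OCR stays unchanged, skip that injection and the customary subtraction, which would discard mitochondrial respiration too. Keep both if OCR drops to a plateau.
3. For unresponsive cells, calculate (OCR after − OCR before) / OCR before across the candidate or control injection. A starting rate well above cell-free background keeps this ratio stable.
4. Confirm rises by reduced TMRE fluorescence, because uncouplers also depolarize mitochondria.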